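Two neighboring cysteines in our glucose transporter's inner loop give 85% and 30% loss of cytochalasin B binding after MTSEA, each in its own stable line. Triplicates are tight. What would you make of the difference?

I wouldn't read it as a difference in accessibility yet. Neighboring residues can certainly face different ways, but each cysteine is in its own line, and tight triplicates only show that each line behaves consistently. I'd consider these explanations:

1. The lines may differ in reagent delivery. If you treated cells, differences in density, permeabilization or glutathione change how much MTSEA reaches the loop. Although nominally permeant, even millimolar MTSEA can leave a cytoplasmic cysteine unmodified in poorly opened cells. Compare washed membranes at equal protein, or titrate detergent in each line until inhibition stops rising, checking that binding survives in detergent-only controls and that over 95% of cells take up trypan blue. If you already used membranes, this is much less likely.

2. The lines may differ in background binding. Cytochalasin B also binds endogenous glucose transporters and actin, so a low expresser could lose all its mutant binding and show only a 30% drop. Include about 10 µM cytochalasin E to block actin sites, define specific binding with 400 to 500 mM D-glucose against L-glucose, and run the parental line.

3. The second cysteine may really react more slowly. A single dose can't tell you by how much, although if delivery isn't limiting and both reactions eventually abolish binding, 85% and 30% imply about a fivefold difference in rate.

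4. Both may react fully, with different consequences. An adduct at one position could block binding while its neighbor only lowers affinity, which a saturation curve would reveal.

The most useful next experiment is an MTSEA titration on membranes from both lines, from about 0.01 to 5 mM for a fixed 5 minutes, with the background construct lacking these cysteines as a control. Dissolve the reagent just before use. If the curves converge, the difference came from the cells. Shifted curves with the same floor indicate different reactivity, while different floors point to background binding or a partial effect. Loss of subsequent MTSEA-biotin labeling, in an otherwise cysteine-free background, would confirm that the site had reacted.

Before drawing a structural conclusion, repeat it in a second clone of each mutant or in transient transfections.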